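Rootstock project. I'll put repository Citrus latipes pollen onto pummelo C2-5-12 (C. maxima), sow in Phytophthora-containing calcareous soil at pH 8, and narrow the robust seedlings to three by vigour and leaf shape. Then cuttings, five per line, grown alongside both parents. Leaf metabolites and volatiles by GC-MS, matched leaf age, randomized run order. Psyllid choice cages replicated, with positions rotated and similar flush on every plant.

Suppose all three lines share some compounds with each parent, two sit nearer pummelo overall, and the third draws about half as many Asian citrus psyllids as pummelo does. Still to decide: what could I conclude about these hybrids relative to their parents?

The obvious reading is that these are hybrids with mixed parental chemistry, two resembling pummelo more closely and one being less attractive to psyllids.

That would fail if the seedlings were really maternal clones, since many citrus produce nucellar embryos and selecting for vigour can favour them. Pummelo, however, is monoembryonic and produces sexual seedlings, and it is generally self-incompatible. Leaf shape and compounds shared with C. latipes but absent from pummelo would further support the intended cross. Resembling one parent more closely is ordinary among offspring of heterozygous citrus.

Matched leaf age and randomized runs protect the chemical comparison, while similar flush and rotated positions remove the main alternative explanations for psyllid preference.

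The straightforward reading holds. These three selected hybrids combine chemical features of both parents, two lean towards pummelo, and the third attracts about half as many psyllids as pummelo when they have a choice. That line is worth advancing as a less-preferred host, with the responsible compounds still to be identified.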